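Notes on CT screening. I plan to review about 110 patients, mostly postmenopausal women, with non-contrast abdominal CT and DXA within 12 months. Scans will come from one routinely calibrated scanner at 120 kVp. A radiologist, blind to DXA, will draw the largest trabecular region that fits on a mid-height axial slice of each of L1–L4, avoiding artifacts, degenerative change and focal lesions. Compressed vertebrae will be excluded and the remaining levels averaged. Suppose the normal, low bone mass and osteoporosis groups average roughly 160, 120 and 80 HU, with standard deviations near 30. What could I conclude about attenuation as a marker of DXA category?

The first thing I would check is whether anything besides bone differs between the measurements. One calibrated scanner at 120 kVp without contrast removes the main technical shifts. Marrow fat and body size still affect attenuation, while osteophytes and aortic calcification can inflate spinal DXA, and the hip may determine the DXA category. These differences won't cancel within a patient, but they are already part of your 30 HU spread. Bone loss over 12 months is usually only a percent or two, which is too little to matter much.

Hand-drawn regions could also add error, since trabecular bone is uneven and including cortex raises the mean. However, large regions at a defined height, averaged over several vertebrae, should repeat to within roughly 5 to 10 HU. Even removing a full 10 HU of random error would only reduce your standard deviation from 30 to about 28. Placement would have to vary by 20 HU or more to dominate the scatter, and a blinded reader has little reason to shift it systematically by category. I would not expect it to change the result.

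You could conclude that attenuation falls clearly with worsening DXA category and is a useful screening marker in this population. Adjacent groups are about 1.3 standard deviations apart. Assuming roughly normal distributions, that gives an area under the ROC curve of about 0.83 between neighbouring categories and 0.97 between normal and osteoporosis. A cut-off of 100 HU would flag roughly 75% of patients with osteoporosis, 25% with low bone mass and 2% with normal density. Raising it to 120 HU would flag about 91%, 50% and 9%, respectively. The overlap means attenuation can select patients for DXA but cannot reliably assign each person's category, and your chosen threshold would need validating before use with other scanners, protocols or populations.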